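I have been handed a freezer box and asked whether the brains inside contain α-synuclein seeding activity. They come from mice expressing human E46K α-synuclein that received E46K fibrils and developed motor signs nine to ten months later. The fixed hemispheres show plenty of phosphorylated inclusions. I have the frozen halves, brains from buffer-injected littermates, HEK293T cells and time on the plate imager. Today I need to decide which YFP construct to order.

I should order full-length α-synuclein–YFP carrying both E46K and A53T. My instinct was E46K alone, but that reporter can stay at background even with brains full of inclusions. HEK293T cells divide about daily, so aggregates that build up slowly in neurons may be diluted away in culture. E46K would let the reporter adopt the seed's fold, while A53T would make it aggregate fast enough. The long incubation fits a slow strain, although low titer could also explain it.

The evidence is thin and the speed explanation is untested, so I will pilot both constructs on my inclusion-positive brains. Recombinant fibrils cannot settle the choice, because they can seed reporters that miss brain extracts.

After four days, I will divide total aggregate fluorescence by cell count, compare each reporter with its own littermate background, and keep whichever separates the groups best.

For positives, I will check that injected mass times the fraction of brain loaded, divided by well volume, lies well below my titrated fibril detection limit. Negatives get checked against staining and insoluble α-synuclein blots.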